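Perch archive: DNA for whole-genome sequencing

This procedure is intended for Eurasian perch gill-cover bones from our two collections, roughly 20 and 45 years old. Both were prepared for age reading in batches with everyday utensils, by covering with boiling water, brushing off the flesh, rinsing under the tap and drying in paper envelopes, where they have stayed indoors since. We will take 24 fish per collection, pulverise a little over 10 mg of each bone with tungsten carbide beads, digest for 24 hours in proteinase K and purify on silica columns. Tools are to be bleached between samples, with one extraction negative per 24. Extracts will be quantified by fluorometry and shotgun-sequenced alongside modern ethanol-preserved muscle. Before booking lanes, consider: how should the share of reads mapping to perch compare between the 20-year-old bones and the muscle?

Fluorometry measures DNA from any source, so it is reasonable to ask whether defleshed bones might yield mainly microbial or human DNA. For that to happen, foreign material would have to rival the fish DNA held within the bone and its adhering tissue remnants. Bones buried in damp soil often reach that state because microbes colonise them for years. These were scalded, cleaned and kept dry indoors, leaving little opportunity for growth. Handling, tap water and shared utensils add surface traces, which should be small beside the perch DNA released by pulverising and digesting 10 mg of bone.

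Heat and twenty years of storage will have shortened the DNA, but adaptor-trimmed fragments of several tens of bases or more still map well. An occasional bone that became damp or mouldy may perform poorly.

Expect a large majority of reads from the 20-year-old bones to map to perch, at a share close to or modestly below that of muscle. Book lanes on that basis, with some allowance for shorter inserts and duplicates.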